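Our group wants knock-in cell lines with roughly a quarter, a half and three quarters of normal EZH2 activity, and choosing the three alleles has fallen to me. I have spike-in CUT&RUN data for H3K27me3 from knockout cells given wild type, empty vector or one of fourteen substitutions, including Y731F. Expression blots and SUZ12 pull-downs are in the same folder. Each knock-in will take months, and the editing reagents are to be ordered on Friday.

A ranking would survive any choice of baseline, but I am picking by absolute percentage, so the zero decides what we order. Y731F is the sample I need, because it is catalytically dead yet should still occupy PRC2.

Empty vector is a riskier floor. Knockout can drive EZH1 protein up, and rescue reverses that regardless of catalysis, so unrescued cells appear to get help that rescued cells do not. If that help were worth a fifth of the dead-to-wild-type range, an allele reading 25% against vector would really have 40% activity. Our weakest line would be much stronger than intended.

First I will confirm that Y731F and the candidates express at matched levels and pull down SUZ12. Candidates that fail are out, since their signal could reflect persistent EZH1. Next I will sum normalized signal over one set of target domains and compute 100 × (candidate − Y731F)/(wild type − Y731F) for each replicate. I will choose the averages nearest 25, 50 and 75.

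This effect is not known to be general, nor is EZH1 proven responsible, so I will also score vector and probe the leftover lysates for EZH1.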